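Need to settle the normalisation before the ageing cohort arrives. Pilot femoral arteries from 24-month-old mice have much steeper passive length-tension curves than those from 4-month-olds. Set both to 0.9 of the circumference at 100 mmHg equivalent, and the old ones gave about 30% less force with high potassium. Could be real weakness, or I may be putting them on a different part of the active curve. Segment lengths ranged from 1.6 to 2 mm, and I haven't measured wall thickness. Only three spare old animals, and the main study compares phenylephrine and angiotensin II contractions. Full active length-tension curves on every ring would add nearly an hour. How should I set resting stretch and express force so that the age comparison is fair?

I'd use the three spare old mice and three young ones to find each age's optimal stretch, then apply those factors through routine passive normalisation. The 0.9 factor comes from rat mesenteric arteries and may suit neither group.

- On several rings per mouse, I'd step from about 0.7 to 1.3 of the 100 mmHg circumference, challenging with high potassium and subtracting passive force at each step. If both ages share a plateau, one factor will do. Otherwise, each gets its own, fixed before the cohort starts.
- Force should become active wall tension in mN/mm, dividing by twice the segment length. Length alone could produce a 20% deficit, so recalculating the pilot comes first.
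- Wall thickness needs measuring, ideally as media thickness in rings fixed on the wires. Tension divided by this gives active stress, which separates weaker muscle from less muscle.
- I'd make tension the primary outcome, with percentage of the potassium response and pEC50 alongside. Percentages alone would hide general weakness.

If the deficit persists at optimal stretch after length correction, it's probably real. If the old optima scatter widely, I'd fall back on a three-point potassium check in every ring at both ages. Angiotensin II desensitises quickly, so each ring gets only one curve.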